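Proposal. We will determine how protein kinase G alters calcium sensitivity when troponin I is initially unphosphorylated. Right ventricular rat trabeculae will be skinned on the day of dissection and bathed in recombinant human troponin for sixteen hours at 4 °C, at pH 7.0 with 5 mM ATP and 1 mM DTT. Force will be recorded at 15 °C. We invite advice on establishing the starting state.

Review. You know the protein's condition when it goes in, but it then spends sixteen hours in reactive company. Slow reactions can go a long way in that time. Chemists meet this when a normally stable fluorinated group turns into an acid during weeks of crystal growth, leaving them studying a compound they never intended to make.

Your tissue probably retains kinases, and your bath supplies ATP. Even at 4 °C, without added cAMP, troponin I can finish near 0.9 mol Pi/mol, well above what residual native protein explains. Since a single phosphate can already lower calcium sensitivity, you could wrongly report that your kinase does little.

Please add a phosphatase step after exchange, as earlier treatment would leave all night for reversal. Wash the mounted trabecula three times in ATP-free rigor buffer, then three times with EGTA omitted and 1 mM MnCl₂ added. Incubate in that buffer with 3,000 units/mL lambda phosphatase for one hour at room temperature. Budget for Phos-tag blots, with a target below 0.1 mol Pi/mol. Finish with three ten-minute washes in relaxing solution and take each trabecula's own baseline without delay.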